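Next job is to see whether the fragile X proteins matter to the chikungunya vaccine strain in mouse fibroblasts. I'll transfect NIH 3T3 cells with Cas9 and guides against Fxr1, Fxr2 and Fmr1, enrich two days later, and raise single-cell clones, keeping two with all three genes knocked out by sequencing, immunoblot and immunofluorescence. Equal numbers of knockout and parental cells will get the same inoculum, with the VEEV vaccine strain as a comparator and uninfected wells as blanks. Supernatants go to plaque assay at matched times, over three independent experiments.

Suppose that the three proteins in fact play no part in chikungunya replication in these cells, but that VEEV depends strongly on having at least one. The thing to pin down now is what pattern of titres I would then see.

The step most able to affect yield independently of the knockout is single-cell cloning. NIH 3T3 cultures are heterogeneous, so a clone may differ from its parent in growth, receptor levels or interferon responsiveness, and Cas9 can add off-target changes. Such differences commonly move titres by roughly a few-fold. To mislead you here, they would have to suppress chikungunya substantially in both independent clones, or cancel a strong VEEV defect in both. That is unlikely, and a general loss of permissiveness would show up with both viruses.

Transfected nucleic acid and enrichment can also stress cells and induce interferon, which would inhibit either virus. That response fades over days, whereas expanding clones takes weeks, so it should be gone before infection. Plating equal numbers shortly beforehand also leaves little time for growth differences to matter.

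You should therefore see chikungunya titres in both knockout clones tracking the parental curve, with similar timing and peak and perhaps small clone-specific offsets. VEEV should grow well in parental cells but much more slowly and to lower titres in both clones, since no family member remains to compensate. As a rough expectation, strong dependence means a deficit of one to several logs, clearest during the rise and possibly narrowing once parental cultures plateau. The uninfected wells should give no plaques. The VEEV drop would show that the knockout is functionally effective, making the unchanged chikungunya titres a meaningful negative.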